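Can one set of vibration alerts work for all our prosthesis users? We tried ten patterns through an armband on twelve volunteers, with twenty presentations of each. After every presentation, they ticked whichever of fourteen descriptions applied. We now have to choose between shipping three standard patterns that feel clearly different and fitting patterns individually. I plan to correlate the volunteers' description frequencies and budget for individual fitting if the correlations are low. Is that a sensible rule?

People can feel the same contrast and tick different words for it. One wearer may go from "flutter" to "hum" just where another goes from "throb" to "buzz." Their frequencies will correlate poorly, even with each word's baseline removed, so your rule could commit you to fitting that nobody needs.

Base the decision on whether they find the same patterns far apart. For each wearer, tabulate word proportions by pattern, using only presentations they felt. For every two patterns, square the differences in proportions, sum over words and take the square root. Correlate these 45 distances between each pair of wearers and average the correlations.

If agreement is high, divide each wearer's distances by their largest, average across wearers, and choose the trio whose smallest separation is greatest. Check that trio in every individual, because one dominant contrast can produce high agreement while supplying only two distinct alerts.

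If agreement is low, compare distances from random halves of each person's trials. Individual fitting makes sense when people reproduce their own distances but differ from one another. Evidence for this approach is limited, so confirm your choice by having wearers identify the alerts.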